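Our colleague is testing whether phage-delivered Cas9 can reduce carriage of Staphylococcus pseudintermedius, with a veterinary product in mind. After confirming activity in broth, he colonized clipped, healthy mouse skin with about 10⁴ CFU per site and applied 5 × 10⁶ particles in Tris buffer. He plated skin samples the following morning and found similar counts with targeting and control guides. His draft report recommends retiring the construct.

Applying phage in buffer is customary, but it leaves the skin dry after roughly 15 minutes, which can make a sound construct appear useless. The bacteria must manufacture Cas9 and guide RNA after infection, and they probably need to remain hydrated for the hours that killing takes. His MOI of 500 offers no guarantee against this.

He should retest in a sterile hydrogel free of antimicrobials, once he has confirmed its compatibility with phage and host. For each site, he can freshly mix 10 µL at 5 × 10⁸ particles/mL with about 40 µL of gel and spread it over the full patch. The layer must be left wet, with mice recovering singly away from loose bedding. A pilot should confirm that moisture lasts as long as broth killing requires.

The readout is control-guide minus targeting-guide mean log₁₀ CFU within each vehicle, with gel alone as a further control. The benefit is untested in this species, so he should repeat the buffer groups too. Retirement is premature until then.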